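Detergent partitioning is meant to reveal whether a protein carries a lipid anchor, which draws it out of water into a detergent layer. Yet some aggregated proteins partly stay in the water and look unanchored, probably because clumping buries the lipid. Unfolding them first sends them into the detergent.

Electron microscopy can show where antibodies attach to the three-part envelope protein of HIV. Certain antibodies appear only on loose subunits, as though they had broken the assembly. More probably, neighbouring subunits cover their site in the closed form. Both methods recognise a whole molecule by one small part, and miss it when that part is tucked away.

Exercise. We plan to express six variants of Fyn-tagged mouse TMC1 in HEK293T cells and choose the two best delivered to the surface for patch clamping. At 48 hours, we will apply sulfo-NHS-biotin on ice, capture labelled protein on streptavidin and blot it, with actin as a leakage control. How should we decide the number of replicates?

Solution. Before counting replicates, ask what each measures. Capture requires a reachable extracellular amine, usually on a lysine, just as the other methods require a reachable lipid or antibody site. Mouse TMC1 labels weakly even when it is at the surface, probably because its lysines are inaccessible, although human TMC1 and mouse TMC2 label well. Repetition would only make the underestimate more precise, and good variants could be discarded. Unfolding is no help, since the cells must stay intact.

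Change the measurement. Fuse mCherry to each C-terminus, coexpress the membrane marker EGFP-CAAX, and take confocal sections of blindly chosen cells. Calculate the fraction of above-threshold marker intensity that overlaps TMC1. Pilot this with surface-targeted and ER-retained controls, and use their spread to set the sample size. Compare means across independent transfections, treat differences within replicate variation as ties, and confirm the leaders by blotting isolated plasma membranes.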